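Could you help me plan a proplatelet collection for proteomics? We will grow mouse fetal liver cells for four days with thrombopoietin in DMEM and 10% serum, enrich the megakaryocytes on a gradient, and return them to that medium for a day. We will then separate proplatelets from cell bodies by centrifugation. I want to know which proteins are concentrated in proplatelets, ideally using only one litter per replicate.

Your cells go back into serum after the gradient, and that could limit your material. Withdrawing it at that point brings more megakaryocytes into proplatelet formation within a day in at least some mouse fetal liver cultures. Experience is mixed across labs, so run a pilot. Keep maturation unchanged, then divide three independent preparations between media with and without serum, holding density and thrombopoietin constant. Count live cells and proplatelet producers after 24 hours. Collect from serum-free cultures if producers increase in both number and proportion and survival is acceptable. Failing that, collect as planned.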